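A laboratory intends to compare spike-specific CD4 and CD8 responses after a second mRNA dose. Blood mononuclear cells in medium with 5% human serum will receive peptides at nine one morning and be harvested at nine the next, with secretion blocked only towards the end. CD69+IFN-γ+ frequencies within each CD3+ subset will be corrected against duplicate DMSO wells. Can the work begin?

The plan equates showing a marker with belonging to a class, in a mixture that has had time to change state. Exclusivity seldom transfers automatically between settings, and newly marked populations are added to the intended one. Thus a genetic tag for blood vessel lining also marks trophoblast in the mouse placenta, where maternal blood spaces can be mistaken for fetal vessels.

Here the tag is IFN-γ, and the unintended carriers include mucosal-associated invariant T (MAIT) cells. Because most express CD8, the response should appear both larger and more CD8-weighted than it is.

Over 24 hours, IFN-γ from antigen-specific cells stimulates MAIT, γδ and NK cells until they can form most of the positive population. This happens only in peptide wells and also induces CD69, so both planned safeguards fail. Before starting, move the harvest to about eight hours, or revise the gates: take live CD3+ singlets, exclude TCRγδ+ and Vα7.2+CD161-high cells, and then separate CD4 from CD8. Use these conventional populations as denominators in every well.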